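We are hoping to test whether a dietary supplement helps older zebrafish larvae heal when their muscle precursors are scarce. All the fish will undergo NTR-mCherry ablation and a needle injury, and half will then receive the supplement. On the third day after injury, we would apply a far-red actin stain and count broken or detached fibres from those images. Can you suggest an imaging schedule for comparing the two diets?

Image once, on day three. Ablation followed by injury can make fibres briefly red, which calls for tracking them over time when redness is the evidence of precursor contribution. You are judging whether fibres are broken or detached from their actin staining, so red label cannot add to your count. Standardise the wounds, stain both diet groups together, and collect stacks with matching settings. Have someone unaware of the diets score the far-red channel alone, then compare damaged fibres per larva. Keep the single endpoint.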